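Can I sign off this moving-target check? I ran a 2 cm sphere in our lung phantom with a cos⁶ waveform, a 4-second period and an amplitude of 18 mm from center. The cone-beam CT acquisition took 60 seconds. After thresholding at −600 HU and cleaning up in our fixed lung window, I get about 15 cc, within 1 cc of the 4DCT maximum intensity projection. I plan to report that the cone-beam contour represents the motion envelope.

Yes, provided the contours also agree in position.

The case to worry about is a scan of roughly 6 seconds with large, exhale-weighted motion. There, inhale is seen from only a few directions, and the contour of a 2 cm sphere abruptly shrinks to around 5 cc at amplitudes of 15 mm or more. Your acquisition lasted 60 seconds and covered fifteen breaths. Every part of the path was therefore revisited at angles spread around the rotation, and the ordinary comparison applies.

Your volume also makes geometric sense. The sphere itself is πd³/6 = 4.2 cc, and an amplitude of 1.8 cm adds πd²A/2 = 11.3 cc. That gives 15.5 cc, in good agreement with what you contoured.

Register the images on the stationary phantom body, overlay the contours, and check that both ends line up. A Dice overlap around 0.8 is reasonable. Then record the acquisition time, motion settings and threshold, and sign off the protocol you tested.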